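Masking experiments are meant to reveal whether people judge one property of a briefly flashed item, such as shape, more readily than another, such as meaning. Yet the mask hides some items better than others. A judgement that groups those items together scores higher, probably because seeing nothing hints at the answer. Any score with a second ingredient can misrank what it compares.

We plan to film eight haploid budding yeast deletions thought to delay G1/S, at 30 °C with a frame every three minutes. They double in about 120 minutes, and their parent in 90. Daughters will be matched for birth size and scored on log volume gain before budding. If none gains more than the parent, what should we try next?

This score also blends two quantities, and a shortfall in one can cancel an excess in the other. Growth rate enters volume gain much as visibility enters accuracy. Since log gain is specific growth rate multiplied by duration, a mutant waiting 40 minutes scores the same as a parent waiting 30, and a real delay would be discarded.

Visibility has to be equalised, but yeast allows an easier remedy. At doubling times of 86–124 minutes, wild-type daughters of a given birth size keep nearly the same G1 duration. Rescore the movies in minutes:

1. Take at least 100 daughters per strain, born 100 minutes or more before filming ends.
2. Divide the overlap between the central 80% of mutant and parental birth sizes into ten equal-width bins.
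3. Confirm that parental curves of duration against birth size coincide on carbon sources spanning these growth rates.
4. Subtract the parent's median duration from the mutant's in each bin, and average. Retest positive scores, which suggest a delay, with 300 daughters.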